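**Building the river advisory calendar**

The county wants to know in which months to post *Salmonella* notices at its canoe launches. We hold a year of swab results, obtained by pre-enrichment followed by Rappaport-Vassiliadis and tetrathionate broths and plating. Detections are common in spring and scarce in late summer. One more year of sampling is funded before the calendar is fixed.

1. Treat the summer lull as unverified. Both broths can miss culturable *Salmonella* for months at a time, which could leave contaminated launches unposted.
2. Working at BSL-2, streak every new pre-enrichment directly onto XLT-4 on the day you inoculate the broths. This gives cells that fail in the broths another route to detection.
3. Incubate the plates at 37°C, read them at 24 and 48 hours, and confirm up to three purified suspects by PCR or agglutination, because appearance can mislead.
4. Accept a positive from any route, and require a negative direct plate before entering "not detected". The routes supplement one another.
5. For each month, divide the positives missed by both broths by all positives. Support for this practice comes from few waterways, so we need our own figure.
6. Plot the new year's prevalence with and without those extra positives, keeping routes fixed throughout. A lull that fills in reflects culture failure. Base the calendar on the curve that includes every route.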